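A spectroscopist who sees only flexible segments in a protein's magnetic resonance spectrum naturally assumes that it hasn't folded. It may instead have formed clumps, whose rigid interiors give no visible peaks until diluted with mild detergent. Any self-associating substance risks being misjudged from a concentrated sample alone.

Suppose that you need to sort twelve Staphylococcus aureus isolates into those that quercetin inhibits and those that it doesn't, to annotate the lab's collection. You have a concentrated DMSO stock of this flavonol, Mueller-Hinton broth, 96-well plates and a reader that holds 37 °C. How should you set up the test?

Quercetin is poorly soluble, so one strong challenge could conceal inhibition much as the crowded sample conceals folding, and sensitive isolates would be labelled unaffected. Here aggregation is merely plausible, and detergent is no established remedy.

With some flavonols, growth can return at two to four times the minimum inhibitory concentration (MIC). Quercetin results differ widely between laboratories, so check each isolate:

1. Prepare twofold steps spanning 8–512 µg/mL at constant DMSO, with solvent controls and cell-free compound blanks.
2. Read every well, counting inhibition even when higher doses fail.
3. Repeat any reversal, reading optical density hourly for 24 hours.
4. Record the MIC and any higher doses permitting growth. Enter "MIC > 512 µg/mL" only when the entire series grows.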